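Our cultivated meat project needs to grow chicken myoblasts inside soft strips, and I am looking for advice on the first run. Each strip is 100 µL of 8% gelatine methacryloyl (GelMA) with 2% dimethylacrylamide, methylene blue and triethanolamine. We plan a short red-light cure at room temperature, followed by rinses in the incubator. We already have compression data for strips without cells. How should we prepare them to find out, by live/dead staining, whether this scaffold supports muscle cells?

Keep the strips at about 4 °C through curing and rinsing. Otherwise your stain may reflect monomer injury more than scaffold quality. Much of the dimethylacrylamide, often most, remains free after a short cure, and incubator rinses warm the cells while it still surrounds them. Cold reduces the harm, probably by slowing uptake.

Start without cells. Find an exposure at 4 °C that yields strips able to last an hour at 37 °C, since cold gelatine can look cured when it is not. Choose one chilling time and repeat your compression tests, because 8% GelMA may become stiffer when cooled before illumination. Also check that your myoblasts recover from cooling alone, as the evidence for protection comes from a single fibroblast line.

For the run, mix newly harvested cells into cool, still pipettable ink, cast and cure cold. Rinse each strip twice for ten minutes in 6 mL of 4 °C medium, or longer if it is thick. Exchange the medium before warming. Score survival and spreading on days 0, 1 and 7 alongside room-temperature strips.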